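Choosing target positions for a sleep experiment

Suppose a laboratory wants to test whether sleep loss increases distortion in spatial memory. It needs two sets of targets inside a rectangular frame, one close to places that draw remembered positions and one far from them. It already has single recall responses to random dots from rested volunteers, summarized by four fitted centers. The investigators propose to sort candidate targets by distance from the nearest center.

The comparison is only as good as the map behind it. A four-center fit can miss attracting regions and shrink elongated ones to points, so a supposedly distant control may lie beside an unrecognized attractor. Measuring distance from the four corners instead retains the same untested count.

Build the map before choosing targets. Seed roughly 500 positions uniformly, and have each reproduced by a succession of about 20 people, each seeing the previous person's answer. Shared biases build up along these chains. Once further rounds stop changing the distribution, smooth the last positions with a Gaussian about 0.025 of image size wide. Expect a graded landscape concentrated toward edges and vertices.

Choose the near targets beside regions that persist in split halves and under different smoothing. Choose controls well away from all such regions, and inspect local error directions to confirm where the pull lies, since low noise alone can produce clusters.

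Use the exposure and contrast planned for the sleep experiment, because the regions depend on viewing conditions. This group map does not establish any individual's attractors.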